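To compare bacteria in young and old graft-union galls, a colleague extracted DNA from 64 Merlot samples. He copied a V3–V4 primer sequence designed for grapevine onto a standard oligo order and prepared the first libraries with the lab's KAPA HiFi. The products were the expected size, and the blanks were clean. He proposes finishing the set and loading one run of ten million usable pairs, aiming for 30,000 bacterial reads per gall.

The primer order needs correcting before he continues. This design relies on a single chloroplast mismatch at the reverse primer's 3′ tip, which can all but remove chloroplast reads without blockers. KAPA HiFi is likely to proofread that tip away, leaving libraries dominated by chloroplast. A band of the expected size cannot exclude this.

He should verify the mismatch against grapevine references and reorder with a phosphorothioate bond between the penultimate and final bases. Alternatively, he can keep his oligos and remake the libraries with non-proofreading Taq. Experience differs between laboratories, and there is one unexplained exception in galls, but he cannot assume it will extend to his reactions.

He should next sequence a few young and old galls with both the corrected setup and standard 341F/785R, scoring chloroplast, mitochondria and bacteria separately. Only with chloroplast nearly absent can he provisionally expect 30–90% bacterial reads, with most others mitochondrial.

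Allowing a pooling margin of 1.5, capacity would be 10,000,000 × 0.3 / (30,000 × 1.5), or about 66 galls. His 64 barely fit, so he must recalculate using his lowest pilot fraction.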